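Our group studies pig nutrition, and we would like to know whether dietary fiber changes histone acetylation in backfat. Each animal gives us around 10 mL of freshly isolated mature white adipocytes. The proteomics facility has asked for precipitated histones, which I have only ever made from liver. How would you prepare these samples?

Most people would begin by purifying nuclei, as for liver. With fat cells, that can leave you a third to half of the obtainable protein. Lipid takes up almost the entire cell, so there is little cytoplasm to clear away. Put the acid on whole cells and deal with the fat afterwards.

Remove the medium, add 0.33 M H₂SO₄ and immediately give five Dounce strokes. Centrifuge at 250 × g for 10 minutes and lift off the fat. Resuspend the sediment in the remaining liquid and turn it slowly in a fresh tube for 2 hours at 4°C. After a cold, hour-long spin at 100,000 × g, precipitate the supernatant with 25% trichloroacetic acid. Histones should account for about two-thirds of the gel staining.

Support for this approach is limited to human cells, and the best acid volume is unsettled. Split one pig's cells and try several volumes, including one equal to the packed cells. Blot H3 and H2B in each extract beside the same cell equivalents of starting material, and adopt the volume that recovers most.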